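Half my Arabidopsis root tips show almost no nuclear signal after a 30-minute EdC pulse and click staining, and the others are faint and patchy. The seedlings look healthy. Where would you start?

I'd start by swapping EdC for EdU, which is well established in Arabidopsis roots. EdC labeling depends on how efficiently the tissue metabolizes it, so 30 minutes may leave you at the detection limit.

Compare the two at 10 µM for 30 minutes, fully submerging five-day-old roots in liquid half-strength MS. Add a two-hour EdU pulse and an unlabeled control, and stain everything with the same mix.

- If EdU is bright and EdC is faint, the label was the problem, and you can simply switch.
- If only the long pulse works, uptake or cycling is probably slow. Use medium at growth temperature and flood the plate, since transfers can stress the tips.
- If even the long pulse is patchy, suspect reagent access, especially if DAPI is uneven too. Fix for 30 minutes in 4% formaldehyde with 0.1% Triton, then permeabilize in 0.5% Triton for 20 minutes.
- If everything is faint, suspect the click mix. Make fresh ascorbate, add it last, and wash out any EGTA or EDTA beforehand, since both bind copper.

Judge the result in confocal stacks through the meristem, checking that the tips survived handling. A good short pulse gives bright nuclei scattered among dark ones, and speckled nuclei are normal in late S phase.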